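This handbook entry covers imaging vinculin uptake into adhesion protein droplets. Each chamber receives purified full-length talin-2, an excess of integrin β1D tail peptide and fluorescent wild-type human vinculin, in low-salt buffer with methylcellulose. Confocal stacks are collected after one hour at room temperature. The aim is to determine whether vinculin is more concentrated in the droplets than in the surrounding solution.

1. Use the wild-type vinculin as supplied. Breaking both head–tail contacts with N773A/E775A plus K944Q/R945Q/K1061Q is needed when vinculin must condense closed talin-2 unaided. Here the β1D peptide opens and condenses talin, and the resulting droplets recruit wild-type vinculin.
2. Keep the final salt equal across chambers, because it affects condensation.
3. Image at the scheduled hour, because droplets change as they mature.
4. Divide the background-subtracted vinculin intensity inside droplets by that outside. A ratio clearly above one indicates enrichment.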